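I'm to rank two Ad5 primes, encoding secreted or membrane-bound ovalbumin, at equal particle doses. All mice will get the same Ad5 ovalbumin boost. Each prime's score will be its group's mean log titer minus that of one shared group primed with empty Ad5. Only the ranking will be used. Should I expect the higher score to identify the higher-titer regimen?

My reference mice see the vehicle before it brings them antigen, and immunity to a vehicle can dampen its later use. With Ad5 in mice, that usually lowers antibody and CD8 responses, so both scores may exceed the primes' total benefits. Reports conflict between labs, and quoting a total benefit would mean checking against a buffer-first group.

But I'm only ranking. The same number is subtracted from both candidates, so it cancels when I compare them, whether the reference has moved down or up. I expect the scores to fall in exactly the same order as the mean log titers. I'll keep the design, and judge the winner by the difference between the candidates and its confidence interval.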